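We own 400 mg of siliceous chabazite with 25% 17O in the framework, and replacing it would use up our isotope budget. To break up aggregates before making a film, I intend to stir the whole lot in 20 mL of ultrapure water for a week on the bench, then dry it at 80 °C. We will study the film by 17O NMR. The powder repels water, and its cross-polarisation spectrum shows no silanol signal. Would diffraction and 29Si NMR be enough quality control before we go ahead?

No, because you could lose about half your label and still have well-crystallised chabazite. Exchange does not need filled pores or detectable silanols. Traces of water enter, and silicon–oxygen bonds break and re-form within hours. Neither proposed check measures the isotope.

1. Estimate the exchange. With water in excess, the exchanged fraction is f = (x − x0)/(xw − x0), where x0 and x are the initial and final framework isotope fractions and xw is that of the water. For CHA stirred for a week, plan on f approaching 0.5. This is a rough guide from few preparations, with the size of the loss inferred from uptake. Do not scale it linearly with time, since exchange can level off.

2. Predict the cost. Ordinary water leaves about 1 − f of the signal per milligram, and equal signal-to-noise takes 1/(1 − f)² times the scans. You could end up near 13% enrichment and need four times as many.

3. Choose the handling. This matters most. Keep the labelled stock dry, and develop the film with unlabelled powder, looking for a water-free route. If water is unavoidable, first test a small labelled portion with exactly the intended duration, agitation and drying. Shaking may cause less exchange and damage than stirring, but it will not prevent them.

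4. Measure what remains. Dry and weigh the test portion, then compare its short-flip-angle 17O MAS intensity per milligram with a standard of known enrichment, such as your untouched stock. Allow several percentage points of uncertainty, and calculate f.

5. Confirm the label's location with triple-quantum MAS, which excludes mobile water and shows bridging framework oxygen.

6. Assess damage separately by diffraction and 29Si NMR, because stirring can create silanols.

Finally, recalibrate any reference that has been wet. These estimates apply only to liquid water, so if humid storage is a concern, remeasure a stored portion.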